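A detector assigns no labels to photons, so anything emitting in your channel becomes part of your result. Consider tumour probes designed to light up when an enzyme activates them. Intact probe still glows a little, and when left on tissue it makes healthy areas appear active. Any added substance can thus impersonate the thing being measured.

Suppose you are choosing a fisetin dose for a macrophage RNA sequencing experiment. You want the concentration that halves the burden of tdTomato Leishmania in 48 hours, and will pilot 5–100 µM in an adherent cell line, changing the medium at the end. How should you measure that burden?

If you used our red channel, fisetin would correspond to the intact probe, and apparent parasites to the false activation. Background climbs from around 30 µM, probably because this flavonol aglycone fluoresces while associated with cells. You would underestimate inhibition and could sequence overdosed macrophages. Tumour imagers can separate their signals using reference spectra, but that remedy is unvalidated here, and washing and blank subtraction may both fall short.

We therefore advise finding the IC50 by counting. Run the pilot on chamber slides, stain with Diff-Quik and score amastigotes in 200–500 macrophages per culture. Fit the dose that halves the infection index, which is percentage infected × mean amastigotes per infected cell. Measure host toxicity alongside, since fisetin can harm macrophages at that dose. Monitor later cultures by fluorescence only if your chosen concentration leaves washed, uninfected cells no brighter than vehicle does.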